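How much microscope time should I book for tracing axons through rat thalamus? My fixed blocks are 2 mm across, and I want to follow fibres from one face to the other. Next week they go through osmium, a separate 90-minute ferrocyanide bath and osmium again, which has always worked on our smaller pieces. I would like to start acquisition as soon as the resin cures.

Book a screening session first, since 90 minutes may leave central axons untraceable. Don't simply scale that bath by thickness squared, either. Ferrocyanide can extract osmium, beginning at the surface, and greatly prolonged room-temperature exposure can disintegrate tissue. Safe limits vary between labs, but 17–22 hours at room temperature, with further osmium afterwards, can suit 2 mm brain blocks. Follow a complete protocol validated for your sample, or try 1.5, 6, 12, 18 and 24 hours with later steps unchanged. Choose the shortest giving traceable membranes in electron micrographs of both rim and centre, then estimate acquisition time from that block.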